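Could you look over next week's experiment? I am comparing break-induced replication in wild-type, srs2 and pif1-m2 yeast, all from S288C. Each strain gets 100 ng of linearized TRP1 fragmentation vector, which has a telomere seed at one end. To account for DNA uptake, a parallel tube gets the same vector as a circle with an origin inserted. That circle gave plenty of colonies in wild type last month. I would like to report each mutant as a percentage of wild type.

Your circle still contains the telomere seed, and one of your strains is pif1-m2. That combination can produce no transformants even without anything to repair. A missing denominator prevents the calculation, while a reduced one can conceal a defect.

Give the parallel tubes 100 ng of a TRP1 CEN/ARS plasmid lacking telomeric sequence. Correct counts for the fraction plated, then divide linear by circular. Do this for all three strains, including fresh wild type, because a different control changes the scale. The failure is known for only one vector, so try both circles first.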